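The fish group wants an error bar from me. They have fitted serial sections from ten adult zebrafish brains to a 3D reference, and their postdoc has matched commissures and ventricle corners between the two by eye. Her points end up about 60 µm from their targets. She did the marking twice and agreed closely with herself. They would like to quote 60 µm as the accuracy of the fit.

Her agreement tells me she is consistent. If she always places a commissure two sections too far back, both rounds will agree and the fit will take the blame. Her share of that 60 µm could be most of it, and I can't tell without images where I know the answer.

So I'll make some. I'll reslice the reference at their angle and spacing, add random shifts, rotations and warps borrowed from their registrations, change the contrast, and record the true mapping G. The software estimates T with its normal settings. She marks the unregistered slices blind, picking sections herself.

With a for the reference landmark, s for its true slice position and h for her click, I can report |G(h) − a| for her, |T(s) − G(s)| for the software and |T(h) − a| for both together.

The 60 µm goes beside those, labelled as combined error, with nothing subtracted. If her error is similar, we have probably hit her limit. The software's simulated figure will be optimistic, since it is fitting undamaged copies of its own reference.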